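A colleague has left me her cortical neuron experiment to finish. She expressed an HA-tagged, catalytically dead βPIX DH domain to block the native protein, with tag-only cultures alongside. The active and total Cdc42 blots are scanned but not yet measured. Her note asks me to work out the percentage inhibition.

I shouldn't presume the direction. This fragment can still occupy myosin II, which normally restrains native GEFs through their DH domains, so it might release them and push Cdc42-GTP up. I'll calculate active over total Cdc42, divide by the tag-only value, and report a fold change. Anything reproducibly above one means activation, and I'd then check whether native βPIX has lost bound myosin. The evidence for this is sparse and conflicting, so our blots must decide. Until then, I won't label the construct a dominant negative.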